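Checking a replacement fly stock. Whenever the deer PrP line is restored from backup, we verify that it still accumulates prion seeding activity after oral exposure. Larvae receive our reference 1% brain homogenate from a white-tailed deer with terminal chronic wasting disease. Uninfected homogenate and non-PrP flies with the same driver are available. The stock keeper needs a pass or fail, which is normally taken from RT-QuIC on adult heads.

1. Check what the larvae eat, because that determines the readout. With blood or blood fractions, fly heads stay RT-QuIC negative even when the donor is infected, and calls must rest on PrP-dependent climbing decline and survival. This reference is concentrated brain, which produces seeding, so use RT-QuIC as normal.
2. Feed infected and uninfected homogenate to separate cultures of both genotypes. Uninfected material reveals spontaneous reactions, while non-PrP flies reveal residual inoculum.
3. Move emerging adults to clean food at 25 °C to limit carryover. Harvest every group at the age used for earlier stock checks, so that the results are comparable.
4. Run head homogenates in replicate wells with the established threshold. Include a known positive seed, so that a failed plate is not mistaken for a failed stock.
5. Pass the stock if the plate controls work and the PrP flies given infected homogenate are the only flies that seed. Otherwise, check genotype and reagents and repeat. Climbing measurements are unnecessary, since the plate answers the question directly.
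6. Record the tissue used, because this check establishes performance with brain only.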